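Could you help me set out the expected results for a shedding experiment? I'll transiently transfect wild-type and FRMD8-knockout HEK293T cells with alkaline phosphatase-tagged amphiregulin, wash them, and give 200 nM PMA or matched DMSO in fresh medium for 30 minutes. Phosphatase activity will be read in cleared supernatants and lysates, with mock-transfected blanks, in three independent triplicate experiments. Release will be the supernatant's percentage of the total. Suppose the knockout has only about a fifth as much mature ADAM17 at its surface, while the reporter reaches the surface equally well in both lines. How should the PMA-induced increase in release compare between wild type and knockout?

Alkaline phosphatase shedding assays were established in adherent cultured lines such as fibroblasts. They rely on the cells staying attached, on one protease dominating the stimulated cleavage, and on enough surface substrate remaining for release to reflect protease activity. HEK293T cells can be checked against each requirement.

These cells attach loosely, so washing could put reporter-bearing cells into the medium. To mask a large shedding difference, however, that material would have to rival the cleaved reporter. Clearing the supernatants removes detached cells, and subtracting the DMSO value removes most handling background, so this should be minor.

Another protease, particularly ADAM10, could also cleave the reporter, but it would need to supply much of the PMA response to close the gap. Amphiregulin is predominantly an ADAM17 substrate, and brief PMA treatment preferentially activates ADAM17. ADAM10 should therefore contribute mainly to basal release.

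Substrate depletion matters more for the size of the effect. As a rough illustration, if PMA releases half of the accessible reporter in wild type, a fivefold lower first-order rate releases about 13% in the knockout, or about a quarter as much. Even at 80% release in wild type, the knockout would release only about 28%. Hiding the defect would require both lines to exhaust their surface pools within 30 minutes, which is unlikely. Equal surface delivery and normalisation to total activity otherwise make the lines comparable.

The PMA-induced increase, calculated as percentage release with PMA minus that with DMSO, should be clearly smaller in the knockout. Roughly a fifth to a third of the wild-type increase is a reasonable expectation if the remaining ADAM17 activates normally. Basal release may also fall, so the difference in percentage points will show the defect more reliably than fold stimulation.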